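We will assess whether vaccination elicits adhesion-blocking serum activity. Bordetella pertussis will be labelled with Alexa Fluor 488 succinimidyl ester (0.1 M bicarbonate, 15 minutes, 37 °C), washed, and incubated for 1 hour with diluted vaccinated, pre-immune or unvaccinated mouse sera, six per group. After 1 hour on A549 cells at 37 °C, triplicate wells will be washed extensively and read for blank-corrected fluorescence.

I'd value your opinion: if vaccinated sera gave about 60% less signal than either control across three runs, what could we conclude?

Let's start with what makes the signal: labelled bacteria that remain in the well after washing. We need to ask whether anything besides reduced attachment could remove 60% of it specifically with vaccinated sera.

First, the dye reacts with surface amines, so it could modify adhesins or alter surface charge. But we label the bacteria before dividing them among the sera, so any change in stickiness is shared by all three groups. To create this result, labelling would have to introduce an artificial attachment route that only vaccinated serum blocks. A brief labelling that modifies a fraction of the available lysines is unlikely to do that. It might shift absolute binding or the exact percentage inhibition, but the comparison should hold.

Second, immune serum can do more than cover adhesins, since it may activate complement or agglutinate bacteria. Killing alone would not erase a covalently attached dye, and diluted mouse serum is unlikely to disintegrate enough bacteria to explain such a large loss. Agglutination is more plausible, although we add the whole mixture to the cells, and clumps can settle and raise the signal as well as wash away. A look down the microscope would show whether it contributes. It mainly bears on how the serum reduces attachment.

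We also have two useful controls. Pre-immune sera account for activity already present in the mice, and unvaccinated sera account for ordinary serum effects unrelated to immunisation.

We could therefore conclude that vaccination elicits serum activity that reduces B. pertussis attachment in this A549 assay, by about 60% at the dilution tested. Antibodies are the likeliest cause. Assigning the effect to a particular adhesin or showing protection in the airway would take further work, but the adhesion-blocking interpretation stands.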